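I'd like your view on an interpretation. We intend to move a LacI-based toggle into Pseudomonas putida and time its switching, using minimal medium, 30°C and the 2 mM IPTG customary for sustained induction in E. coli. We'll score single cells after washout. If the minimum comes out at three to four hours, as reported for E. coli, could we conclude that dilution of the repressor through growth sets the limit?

The two measurements would have a conventional input strength in common, and it was never chosen for speed. A stimulus that serves in one setting can be too feeble to register in another, so the apparent boundary belongs to the test. A feeding rat may ignore a touch on the chin from every filament in a set meant for paws, then flinch at a stiffer one. A second tester with the same set would simply repeat the mistake.

Your short pulses may be those unanswered touches. You would then overstate the time required and credit it to a process you never tested.

So no, agreement would not establish dilution. The minimum pulse in the E. coli LacI/cI toggle itself depends on dose, falling to roughly half an hour at 10 mM, probably because LacI is inactivated more rapidly. Whether your host behaves similarly needs checking. Run 2, 5, 10 and 20 mM against 15, 30, 60 and 240 minutes, verify growth, wash twice and score after several doublings. If stronger pulses work sooner, the hours were no intrinsic limit. Until then, write "three to four hours at 2 mM", adding that higher doses may record much shorter pulses.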